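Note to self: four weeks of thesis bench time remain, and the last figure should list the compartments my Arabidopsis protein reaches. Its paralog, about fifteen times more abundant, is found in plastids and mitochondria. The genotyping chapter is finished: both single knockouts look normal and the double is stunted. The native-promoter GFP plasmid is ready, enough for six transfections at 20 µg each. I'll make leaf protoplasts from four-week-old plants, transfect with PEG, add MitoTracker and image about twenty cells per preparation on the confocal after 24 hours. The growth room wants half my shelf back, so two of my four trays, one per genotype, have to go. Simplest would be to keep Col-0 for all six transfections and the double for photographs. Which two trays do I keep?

Col-0 has to stay, because the figure needs to show where the protein goes in a normal cell. The real choice is whether the second tray can add anything to that list.

The abundant paralog cannot contaminate the GFP signal as it might an antibody stain. It is also unlikely to block entry into plastids or mitochondria, whose import machinery handles a great many proteins, or to carry the fusion in, since precursors cross largely unfolded. The protein's own knockout would remove the untagged copy, but transfected protoplasts usually receive many plasmid copies, so that offers little. The double would remove both proteins, but stunted plants risk poor protoplast yields and altered organelles, making any difference hard to interpret.

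The genetics raise a more substantial point. Plants lacking the paralog look normal, while those lacking both are stunted, so the minor protein apparently covers for one about fifteen times more abundant. Its ordinary level and location may simply be enough. Alternatively, it may be upregulated, stabilised or distributed differently when the paralog is absent. Col-0 is not the background in which that cover is demonstrated, and a native-promoter fusion could show a pool in the paralog knockout that is too faint to see in wild type. This is only a possibility, but testing it is cheap, and those healthy plants should give comparable protoplasts.

Against that, the double's tray would supply only photographs, which can be taken today. Six Col-0 transfections would add little over three independent preparations for a qualitative list, whereas a discarded genotype could not be regrown to four weeks and imaged in the time left.

Keep Col-0 and the paralog single knockout, and photograph the double beside the other genotypes before clearing the shelf. Run three transfections in each background, paired by day with identical imaging settings, and report the compartments separately for each. Image an untransfected, MitoTracker-stained aliquot of each preparation so that chloroplast autofluorescence or dye bleed-through is not counted as a faint pool. Confidence is fairly high that this is the best use of the trays, although the two backgrounds may well give the same list.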